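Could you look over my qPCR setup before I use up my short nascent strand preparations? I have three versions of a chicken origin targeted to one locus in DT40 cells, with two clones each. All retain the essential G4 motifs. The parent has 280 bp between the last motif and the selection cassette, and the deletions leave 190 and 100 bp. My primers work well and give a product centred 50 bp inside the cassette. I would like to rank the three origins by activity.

Your deletions lie between the motifs and your primers, so you would be reading the three origins at 330, 240 and 150 bp from the last G4. Those are different points on a peak. Long nascent strands do not make that peak flat, and position alone could make the shortest origin look about twice as active.

1. Set zero at the 3′ end of the last required G4 and count downstream along the G-rich strand.
2. Keep your current pair for the parent. Centre new pairs 140 and 230 bp into the cassette for the 190 and 100 bp versions. Each offset is 330 minus the remaining spacing, and you should land within 20 bp of it.
3. Calibrate each pair on the matching line's genomic DNA. Normalise to a strong endogenous origin in the same preparation, correcting for copy number, and measure background about 5 kb away.
4. Run all three pairs on all six clones and plot enrichment against distance.

Overlapping curves suggest equal strength, while consistent separation supports a real difference. Do not simply halve the shortest construct's value, since the size of the bias is too poorly known to serve as a correction.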